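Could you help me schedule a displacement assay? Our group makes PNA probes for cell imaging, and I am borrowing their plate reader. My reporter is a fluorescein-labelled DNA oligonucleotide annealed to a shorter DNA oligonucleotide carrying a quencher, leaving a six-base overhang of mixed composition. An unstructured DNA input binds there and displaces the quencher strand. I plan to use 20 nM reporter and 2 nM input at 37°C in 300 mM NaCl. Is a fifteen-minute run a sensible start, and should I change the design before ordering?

Displacement speed depends on the backbones of the strands as well as on toehold length. When DNA must displace DNA from a PNA strand, the rate keeps rising through ten toehold bases and only approaches 10⁵ M⁻¹s⁻¹, so longer toeholds and longer runs are needed. Both strands of your reporter are DNA, as is your input, so that slowdown does not apply.

Keep the six-base overhang and use the ordinary planning value of about 10⁶ M⁻¹s⁻¹. With reporter concentration R in excess, 90% signal takes about 2.3/(kR), or two minutes at 20 nM. Your fifteen-minute run leaves room for a severalfold lower rate, which warmth or an AT-rich toehold can cause.

Warm the solutions, record a baseline, and add the input with an injector if you have one. Read every two or three seconds, and include a well without input. Fit the rise to a single exponential and divide the observed rate by 20 nM to obtain k. Repeat with 40 nM reporter to confirm that the observed rate doubles. You can order the design as drawn.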